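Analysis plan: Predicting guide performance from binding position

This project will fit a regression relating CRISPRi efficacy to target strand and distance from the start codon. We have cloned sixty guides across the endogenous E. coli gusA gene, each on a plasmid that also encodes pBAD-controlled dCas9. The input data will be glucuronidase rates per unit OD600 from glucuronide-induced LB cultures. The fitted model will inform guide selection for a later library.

GusA rates reflect added sugar as well as guide action. Standard 0.2% arabinose can push all rates toward background, flattening positional effects even after matched normalization. We will therefore collect the data without arabinose, since pBAD leak alone can support approximately 100-fold knockdown.

Because leak is construct-dependent, a pilot must first show roughly 100-fold glucuronide induction in no-guide cells, largely reversed by strong guides. Only uniformly weak repression will prompt titration from minimal arabinose doses that preserve control activity. The regression response will be log(induced no-guide rate / guide rate).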